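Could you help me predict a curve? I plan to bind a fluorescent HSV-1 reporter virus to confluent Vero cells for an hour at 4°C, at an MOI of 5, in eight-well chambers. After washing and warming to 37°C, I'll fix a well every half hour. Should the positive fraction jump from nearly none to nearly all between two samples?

You are controlling when a process begins, but observing an event well downstream. Each intervening step can take longer in one individual than another, so even a perfect start can give a ragged finish.

Your cells will begin admitting virus together, yet their reporters will switch on over about three hours, with the middle half spanning nearly an hour. Expect a slope across several samples, which could be mistaken for sluggish entry. Even synchronizing entry into the nucleus leaves most of that middle spread, so much of it probably originates there.

For a steeper rise, change temperature and dose. Use an MOI of about 20, which roughly halves the wait from first to median onset, although 5 already infects almost everything. After the cold wash, shift rapidly to 39°C and stay there, as this narrows onset most. Some spread will remain, around a median near 160 minutes. Include mocks at 39°C, and confirm with a native viral gene, since reporter promoters can respond to heat.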